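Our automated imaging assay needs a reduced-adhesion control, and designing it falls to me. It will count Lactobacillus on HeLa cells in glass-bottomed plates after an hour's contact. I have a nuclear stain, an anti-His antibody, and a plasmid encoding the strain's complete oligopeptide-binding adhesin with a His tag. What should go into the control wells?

Soluble adhesin is tempting, but that plasmid would give me every binding surface the molecule owns. A decoy able to grasp both members of a pair becomes a coupling between them. Mine could couple bacteria to HeLa cells, making the low control the most crowded well, and I'd waste days blaming the software.

Since full-length adhesin can reattach to lactobacilli and boost adhesion upwards of tenfold, I'll first check its binding to each partner by flow cytometry, including antibody-only tubes. If it binds both, I'll subclone the substrate-binding domain without the N-terminal region. To qualify, that fragment must bind HeLa cells and give only background on bacteria. I'll titrate it from 0.1 to 10 µg/ml beside the complete protein and an unrelated one, and adopt it once manual counts confirm a reduction.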